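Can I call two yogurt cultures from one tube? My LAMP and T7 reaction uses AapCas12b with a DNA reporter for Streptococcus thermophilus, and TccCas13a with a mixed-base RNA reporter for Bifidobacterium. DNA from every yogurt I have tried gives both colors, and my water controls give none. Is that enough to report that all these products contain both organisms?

You could be reporting Bifidobacterium where there is none. Once activated, AapCas12b can cut your RNA reporter too, which water controls cannot show. Not every lab sees this, so put plenty of pure S. thermophilus target alone into your full mix. If the RNA channel matches water, keep your enzymes. If it rises, detect Bifidobacterium with HheCas13a and a poly(U) reporter, which AapCas12b leaves intact. Screen primers and guides to confirm that HheCas13a works in one pot before switching, and keep TccCas13a only for an internal control.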